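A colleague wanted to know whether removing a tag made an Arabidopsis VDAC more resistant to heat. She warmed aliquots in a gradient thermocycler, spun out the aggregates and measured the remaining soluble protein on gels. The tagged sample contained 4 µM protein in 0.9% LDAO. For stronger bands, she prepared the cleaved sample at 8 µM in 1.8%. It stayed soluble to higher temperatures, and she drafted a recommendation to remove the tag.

That recommendation could credit cleavage with the detergent's work. Despite the unchanged ratio, doubling everything can delay aggregation, as protection from LDAO apparently exceeds the harm from extra protein even when micelles abound.

Since this is not established for every barrel, she should titrate tagged protein fivefold at constant LDAO and separately scale both components over an eightfold range. Both titrations are needed because their midpoints can move in opposite directions. She should then compare tagged and cleaved protein at the same absolute concentrations, with identical heating.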